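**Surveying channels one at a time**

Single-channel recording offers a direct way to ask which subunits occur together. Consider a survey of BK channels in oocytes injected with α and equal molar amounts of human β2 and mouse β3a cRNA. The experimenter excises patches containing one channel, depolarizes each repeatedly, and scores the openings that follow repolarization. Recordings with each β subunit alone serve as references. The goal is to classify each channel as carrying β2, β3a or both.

The success of such a survey is largely decided at injection. Mouse β3a works at low doses alone and inactivates two to three times faster than human β2, yet under competition β2 has an advantage of roughly fourfold or more. An equimolar survey therefore samples mostly β2-like behavior, which is easily mistaken for an inability to coassemble.

Begin with a titration. Transcribe the cRNAs side by side, hold β2:α near 1:1, and supply β3a at 4, 8, 12 and 24 times the β2 amount. Keep to one set of stocks and one oocyte batch so that a single correction applies. For injected amounts Q2 and Q3, the effective β2 fraction is p = sQ2/(sQ2 + Q3). If the advantage s were four, a fourfold β3a excess would merely bring the subunits level.

Estimate s from inside-out patches containing many channels. Alternate timed exposures to 0.05 mg/ml trypsin in zero calcium with test steps to +160 and −160 mV in 10 µM calcium. Digest to completion and normalize steady current to its final value, giving f(t). Fit the single-β references with f = [1 − exp(−t/τ)]^n, where n near four supports full occupancy. The test needs distinct digestion rates, and β2 should be about sevenfold slower.

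Next, set a = exp(−t/τ2) and b = exp(−t/τ3). Randomly mixed channels follow f = [1 − pa − (1 − p)b]^4, whereas segregated channels follow f = p(1 − a)^4 + (1 − p)(1 − b)^4. Fit each expression to the whole series with only s free, and check the residuals to see whether one value serves every ratio. A plot of slow tail amplitude against f should also bend under mixing and stay nearly straight under segregation.

Now conduct the survey near a β2:β3a ratio of 1:8, collecting at least 40 sweeps per channel. Expect immediate, reduced-conductance tail openings in nearly every sweep with pure β3a and in none with pure β2. Intermediate frequencies indicate coassembly, although they do not establish independence. The cause of β2's advantage is unknown, so repeat the titration whenever the subunits, species or host cells change.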